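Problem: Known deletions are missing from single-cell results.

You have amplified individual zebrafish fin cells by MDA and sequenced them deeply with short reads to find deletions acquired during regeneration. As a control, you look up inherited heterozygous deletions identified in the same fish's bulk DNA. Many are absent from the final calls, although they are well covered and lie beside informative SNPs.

Check whether your haplotype filter rejects a call over one reference read. Faulty clipping or mapping creates such reads at real deletions, costing around 30% of them. Raise the allowance to one, keep forbidding deletion reads on the opposite haplotype, and recheck the controls.

Then contain the added false positives cell by cell. Fit candidates with c supporting reads, per position with c phaseable reads, to a nonnegative constant plus a decaying exponential, starting at c = 2. Require the lowest support from which the exponential contributes under 10% of the summed rate.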